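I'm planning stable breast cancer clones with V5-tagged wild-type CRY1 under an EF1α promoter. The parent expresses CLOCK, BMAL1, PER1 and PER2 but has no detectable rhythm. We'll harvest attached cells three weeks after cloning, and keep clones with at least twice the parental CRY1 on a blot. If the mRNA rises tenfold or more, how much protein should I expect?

Most people would worry about harvesting at the wrong circadian time, but without a detectable rhythm that is unlikely to dominate your comparison.

I'd look instead at the fixed cutoff that removes candidates before anything else is tested. Such cutoffs describe familiar positives, so their mistakes fall on the unfamiliar ones. A pocket-finding program, FTMap, shows this: its score threshold from soluble proteins rejects many real drug pockets in membrane receptors, probably because other sites draw away its simulated probes.

Your twofold rule comes from proteins that leave their own supply alone. CRY1 inhibits CLOCK-BMAL1, which drives both native CRY1 and the PER proteins that shield it from degradation, and this can operate without rhythms. You could discard active clones and keep an unrepresentative few.

So don't count on any increase. Probably through that feedback, total CRY1 can fall below parental while its mRNA is over tenfold higher and its targets are more repressed. The evidence is too thin to give a typical size, or to promise a fall.

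Drop the protein requirement entirely, even as a preliminary screen. Keep every clone with full-length V5 signal, including faint ones. Set exposures for parental levels or less, and resolve the tagged band from the native one, whose weakening suggests activity. Then rank clones by reproducible lowering of DBP mRNA against parental and empty-vector cells.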